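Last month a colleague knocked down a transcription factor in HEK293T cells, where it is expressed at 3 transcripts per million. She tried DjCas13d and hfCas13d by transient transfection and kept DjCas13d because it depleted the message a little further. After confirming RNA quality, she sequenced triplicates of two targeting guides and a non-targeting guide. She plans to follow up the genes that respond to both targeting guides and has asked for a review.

Her choice is reasonable, and the analysis can proceed.

Picking the stronger enzyme goes wrong when the target is abundant, roughly within the top 5% of transcripts. Each bound target activates Cas13d to cut bystander RNAs, and with plentiful targets DjCas13d can disturb hundreds of genes while leaving rRNA apparently intact. In that situation hfCas13d is the better choice, since it usually depletes about as well and disturbs far less.

Her target, however, sits at 3 transcripts per million. It offers very little RNA to activate the enzyme, and either variant is considered acceptable for such weakly expressed genes. That low abundance, rather than her RNA quality, is what supports her decision.

She should compare each targeting guide with the non-targeting control, control the false discovery rate, and keep genes that move in the same direction with both guides. There is no reason to resequence with hfCas13d. Because labs report mixed results and no safe cutoff is established, she can glance at her existing counts to confirm that Cas13d transcripts held steady.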